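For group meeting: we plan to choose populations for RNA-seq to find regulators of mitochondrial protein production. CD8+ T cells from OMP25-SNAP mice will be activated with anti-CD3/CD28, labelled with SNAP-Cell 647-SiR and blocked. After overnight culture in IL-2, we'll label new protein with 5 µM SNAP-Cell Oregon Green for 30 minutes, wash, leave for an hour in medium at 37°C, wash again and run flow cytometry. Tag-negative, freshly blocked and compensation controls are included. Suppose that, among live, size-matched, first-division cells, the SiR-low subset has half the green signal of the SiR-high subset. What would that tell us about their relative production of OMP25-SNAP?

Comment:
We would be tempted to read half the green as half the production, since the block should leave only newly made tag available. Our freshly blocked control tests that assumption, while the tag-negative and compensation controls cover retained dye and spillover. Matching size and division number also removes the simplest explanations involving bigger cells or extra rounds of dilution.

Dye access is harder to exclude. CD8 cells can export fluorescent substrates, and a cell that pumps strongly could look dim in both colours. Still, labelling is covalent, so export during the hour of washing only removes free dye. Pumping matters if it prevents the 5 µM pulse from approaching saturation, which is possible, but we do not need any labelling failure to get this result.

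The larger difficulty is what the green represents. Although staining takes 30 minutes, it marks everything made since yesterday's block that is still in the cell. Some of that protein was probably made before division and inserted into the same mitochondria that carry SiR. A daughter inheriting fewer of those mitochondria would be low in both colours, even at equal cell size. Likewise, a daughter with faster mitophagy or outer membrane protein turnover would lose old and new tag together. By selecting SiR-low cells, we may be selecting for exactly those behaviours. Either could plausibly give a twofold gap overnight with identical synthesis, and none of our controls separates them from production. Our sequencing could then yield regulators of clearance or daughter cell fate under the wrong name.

That turnover also has one more opportunity to act, after the green pulse has ended. A covalent bond keeps dye from being pumped out, but it cannot keep a labelled mitochondrion out of a lysosome, and our cells remain at 37°C for a full hour before we measure them. The washout is effectively a degradation chase, and would remain one however short we made the synthesis window.

We could not work out from the protocol whether that chase is long enough to matter. It has been found experimentally with OMP25-SNAP in activated CD8+ cells that the SiR-low subset tends to label and then fade through autophagy, over roughly half an hour to two hours. The evidence is narrow, but it concerns the system we are using, so a substantial part of our gap could arise after staining.

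Relative production would therefore remain unresolved. Before selecting anything for RNA-seq, we will compare the subsets immediately after cold washes, subtracting background and remembering that even this reading includes overnight turnover. We will then return aliquots to 37°C with or without bafilomycin A and read them at 30, 60 and 120 minutes. If the subsets start alike and separate mainly without the drug, we will treat them as differing in clearance.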